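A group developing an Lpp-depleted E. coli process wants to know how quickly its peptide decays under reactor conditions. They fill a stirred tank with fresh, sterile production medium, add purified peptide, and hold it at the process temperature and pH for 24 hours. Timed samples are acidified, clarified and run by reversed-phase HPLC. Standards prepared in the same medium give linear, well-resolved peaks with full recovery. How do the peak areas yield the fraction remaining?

Peak area equals detector response times recovery times concentration, divided by the dilution factor. Recovery can collapse in strongly Lpp-depleted reactor cultures, probably because outer membrane vesicles shield peptide from acid extraction. This tank, however, holds purified peptide in fresh, sterile medium, with no cells to shed vesicles. Samples and standards both contain free peptide, so the recovery check applies and ordinary HPLC is appropriate.

With identical preparation and constant tank volume, response, recovery and dilution cancel between time points. The fraction remaining is therefore the intact peptide's area at each time divided by its initial area.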